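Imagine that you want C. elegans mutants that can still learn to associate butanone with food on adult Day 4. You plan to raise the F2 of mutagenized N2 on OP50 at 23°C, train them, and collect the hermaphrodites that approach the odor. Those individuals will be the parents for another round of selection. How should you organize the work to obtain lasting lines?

**1. The selected worms have few sperm left. Does adding young males give the best available yield?**

No. Hermaphrodites that have had a transient FUdR treatment produce more progeny from Day 4 mating than those given males alone. Avoiding the drug because it blocks hatching therefore sacrifices offspring. The mechanism has yet to be worked out.

**2. What schedule takes advantage of this?**

Apply 25 µM FUdR to synchronized worms for the 24 hours beginning 48 hours after egg preparation. Wash them onto fresh lawns without drug. Select six days after egg preparation, leaving sodium azide off the assay plates, and mate the pooled learners with Day 1 wild-type males. Repeat with their F2 for a few rounds, then retest lines founded from single worms.

**3. How do you decide whether to use it?**

Count viable offspring from pulsed and unpulsed animals of your strain, mated individually on Day 4 after equal transfers and generous feeding. Inspect the young too, because effects on their health are an open question. Keep the pulse when it clearly relieves a shortage, and drop it when mating alone matches it or suffices.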